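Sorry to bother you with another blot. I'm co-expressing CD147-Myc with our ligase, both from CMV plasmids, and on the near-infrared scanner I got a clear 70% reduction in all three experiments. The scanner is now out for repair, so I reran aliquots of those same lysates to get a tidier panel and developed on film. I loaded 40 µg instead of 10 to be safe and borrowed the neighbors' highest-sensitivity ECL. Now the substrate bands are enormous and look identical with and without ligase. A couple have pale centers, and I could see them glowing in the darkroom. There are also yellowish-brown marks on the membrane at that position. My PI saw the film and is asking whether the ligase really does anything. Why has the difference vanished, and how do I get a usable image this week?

The difference has almost certainly vanished because the film blot is saturated. Four times the protein plus very sensitive ECL gave far more light than film can record, so both bands went fully black. The pale centers are where concentrated HRP exhausted the ECL reagent, and the brown marks and visible glow are also classic signs of too much HRP. A 70% reduction can easily disappear under those conditions.

Rerun the same lysates at 5 to 10 µg and use ordinary ECL. Keep the primary dilution that worked before, and dilute the HRP secondary to about 1:10,000 to 1:20,000. Include the control lysate without ligase at full, half, quarter and eighth loads. Drain the membrane well and take exposures of roughly 5 seconds, 15 seconds, 1 minute and 3 minutes. Choose one where the bands are gray and the dilutions step down clearly. Your ligase lane should land just above the quarter load. Check that the loading control is unsaturated too.

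If the signal is still too strong, dilute the secondary further, then the primary. If only the sensitive ECL is available, start with 2 to 5 µg and secondary at 1:100,000. You could wash the existing membrane and try ordinary ECL today, but the burnt patches often stay unreliable even after stripping, so use a fresh blot for the figure.

Better still, borrow time on another near-infrared scanner and use your original protocol. Your old membranes may still scan well if they were stored dry and dark. A camera-based chemiluminescence imager is the next best choice, since it flags saturated pixels.

Show your PI the three original scans with their quantification, and explain that the film used the same lysates, so only the blotting and detection changed. Those scans remain good evidence that the ligase lowers CD147 levels, and they are where your numbers should come from.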